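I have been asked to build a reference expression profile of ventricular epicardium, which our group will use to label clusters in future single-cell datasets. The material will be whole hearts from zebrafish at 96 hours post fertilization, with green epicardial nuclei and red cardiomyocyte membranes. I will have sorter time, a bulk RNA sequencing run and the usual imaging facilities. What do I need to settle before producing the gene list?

A rushed profile could carry the label "ventricular" while leaning towards the outflow tract, and every dataset annotated with it would inherit the error. In hearts like these, some ventricular epicardial cells show faint myocardial signal. If I reject everything with both colours as doublets, I lose those cells, and the remainder probably over-represents the outflow tract by an amount I cannot state. Nor can one region stand in for the other, since losing tcf21 or wt1a depletes ventricular epicardium while apparently sparing that of the outflow tract.

I will therefore start at the confocal, with intact hearts of the age I will sort. I need to note whether cells with green nuclei carry red signal, and where they sit. The evidence for the overlap is limited and qualitative, so my own hearts must tell me how common it is.

At the sorter, I will set boundaries with non-fluorescent and single-colour hearts, then view the red channel for every live green singlet. If imaging places the double positives on the ventricle, they go into my epicardial tube. Only cells that are red without green will count as cardiomyocytes, and I will collect those too.

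This retains the cells, but how its yield and purity compare with a strict gate is not established. The red might be weak transgene expression, or it might be neighbouring muscle membrane, which could bring RNA along. I will compare the two fractions for postnb, wt1a and aldh1a2, which should be enriched in the epicardial tube, and ttn.2 and myh7, which should be far higher in muscle. Passing excludes only gross contamination.

Whole hearts will still contribute outflow tract cells, and I will say so in the profile's description. Provided the images agree, I will keep the double positives and derive the list after the marker check.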